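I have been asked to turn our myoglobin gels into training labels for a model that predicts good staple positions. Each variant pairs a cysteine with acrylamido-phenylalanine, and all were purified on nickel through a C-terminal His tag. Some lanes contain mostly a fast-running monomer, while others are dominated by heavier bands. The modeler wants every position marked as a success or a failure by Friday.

I can't label the failures yet. With this electrophile, His tagging and nickel purification can produce oligomers even at good positions, so the model might learn a purification artifact. I'll put a TAA stop before each tag, express again, purify by cation exchange at pH 6.0, and incubate overnight near pH 8.5 to help remaining staples close. Labels will come from new gels run beside the unstapled parent. Evidence for the effect is limited and its cause is unknown, so I'll include the tagged samples to see whether the route matters here.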